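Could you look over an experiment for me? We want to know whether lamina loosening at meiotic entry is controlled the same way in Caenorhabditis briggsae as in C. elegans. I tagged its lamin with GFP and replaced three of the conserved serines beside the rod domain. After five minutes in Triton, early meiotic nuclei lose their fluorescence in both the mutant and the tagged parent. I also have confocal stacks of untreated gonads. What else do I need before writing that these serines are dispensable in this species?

Analyze the untreated stacks first, because they could reverse your conclusion. The sites you left intact may carry enough phosphate for Triton to remove lamin, yet too little for its normal movement into the nuclear interior.

Choose one equatorial slice per nucleus, since a projection would blend the compartments, and confirm that the interior is brighter than background. From mean intensities, calculate Q = (rim − background)/(interior − background). For each gonad, divide mean transition-zone Q by mean mitotic Q to obtain D. Test mutant D directly against parental D, with gonads as replicates and numbers based on pilot variance.

The case for this readout rests on a few C. elegans mutants, so verify that your parent strain gives D below 1. If it does, and the mutant lies nearer 1, your serines contribute despite the normal washout, probably together with other sites. If the strains match in both assays, write "no detectable effect," and mutate a larger set before calling the serines dispensable.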